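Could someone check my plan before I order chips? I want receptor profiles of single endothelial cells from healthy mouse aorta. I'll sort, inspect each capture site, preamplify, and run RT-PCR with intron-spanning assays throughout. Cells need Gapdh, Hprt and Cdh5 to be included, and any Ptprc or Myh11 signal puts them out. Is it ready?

Best answer: Most people will ask about genomic DNA in microfluidic lysates, but your intron-spanning assays cover that.

I'd look at the words "any signal". A pass-or-fail criterion modelled on typical examples makes its mistakes in one place, among the real examples that are unusual. The pocket-finding program FTMap has this trouble. Its score threshold from soluble proteins throws out real drug sites in membrane receptors, probably because competing sites draw off the simulated probes that make up the score.

Your unusual class may be the very one you want. Preamplification reveals traces, and aortic endothelial cells can all show Myh11, far below muscle levels. That observation rests on few cells, and could reflect either transcription or carried-over RNA. Either way, your filter could label a good preparation entirely contaminated.

You still need to remove real contaminants, so make the Myh11 call quantitative. Include smooth muscle cells from the same tissue and plot Ct for both groups before excluding anything. Try the midpoint of their medians as a cutoff, provided it sits in a clear gap. Keep Cdh5-positive cells with higher Ct or undetected Myh11. Also put Gpr116, Eltd1, Lgr6 and Mrgprf on the panel. Endothelium should generally express the first two with little of the muscle pair, while strong expression of both pairs suggests a doublet.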